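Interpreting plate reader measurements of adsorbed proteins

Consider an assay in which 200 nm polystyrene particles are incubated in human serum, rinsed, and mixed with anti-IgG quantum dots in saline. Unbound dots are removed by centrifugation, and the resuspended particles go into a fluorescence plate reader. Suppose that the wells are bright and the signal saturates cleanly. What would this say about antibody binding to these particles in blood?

It would show that the firmly bound corona exposes IgG in saline. In 50% serum, expect only about a twentieth to a fifth as much labelling, even after IgG depletion. Serum hinders the binding itself, so changing the detector does not help.

Compare titration plateaus in buffer and depleted serum, unwashed, on a cytometer that excludes free probe and sums many particles per event. Keep particle concentrations equal. Follow any drop with serum exposure solely before labelling, for epitope loss or coverage, and solely after, for optical interference or probe detachment. When both stay bright, attribute the drop to hindered binding.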